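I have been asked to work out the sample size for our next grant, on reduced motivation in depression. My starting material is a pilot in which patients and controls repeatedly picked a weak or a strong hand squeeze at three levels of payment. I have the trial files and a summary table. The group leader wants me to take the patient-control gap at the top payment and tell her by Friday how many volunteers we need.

Averages like these can arise from two kinds of people: those who weigh each offer, and those who squeeze hard whatever it pays. If the second kind make up a share p and the others choose hard at rate f, my table shows p + (1 − p)f. That share can be around a quarter in patients and under a tenth in controls. Patients would then look eager at the lowest payment, and the gap I am powering on could be largely hidden. I can't trust participant random effects to fix that.

So I'll plot everyone's choices by payment, mark always-hard and always-easy people separately, and compare their frequencies across groups with Fisher's exact test. Then I'll fit one mixed logistic model twice, with and without them, and calculate sample sizes from both top-payment contrasts, allowing for their uncertainty.

Dropping people for their choices can widen the gap mechanically, so the grant must show both and name its primary analysis. The imbalance isn't found everywhere, and I'll check our pilot rate, but provisionally I'll divide the required patient number by 0.75.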